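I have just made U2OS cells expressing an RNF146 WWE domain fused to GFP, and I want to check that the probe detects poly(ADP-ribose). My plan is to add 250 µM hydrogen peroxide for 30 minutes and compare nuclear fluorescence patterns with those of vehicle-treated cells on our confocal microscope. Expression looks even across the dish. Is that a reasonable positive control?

Yes, go ahead with 250 µM. That much peroxide is a problem when WWE domains are coupled to split luciferase, because doses above roughly 50 µM can suppress light production and hide a real response. Your probe is read by GFP fluorescence, so there is no luciferase reaction to suppress and that ceiling does not apply. Poly(ADP-ribose) should still be detectable at 30 minutes. Image treated and vehicle dishes with identical settings, and add a dish pretreated with a PARP inhibitor to confirm that the change depends on polymer synthesis.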